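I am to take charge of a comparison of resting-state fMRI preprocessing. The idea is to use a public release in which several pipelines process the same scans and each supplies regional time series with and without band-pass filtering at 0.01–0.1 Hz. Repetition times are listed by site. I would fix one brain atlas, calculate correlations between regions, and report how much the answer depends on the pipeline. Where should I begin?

The usual move is to collect everything marked "filtered", but that assumes every filter actually ran. In the ABIDE I release, NIAK's filtered regional series without global signal regression equal its unfiltered ones and are not band-passed, while those from CCS, CPAC and DPARSF are filtered. Such a mismatch confounds pipeline with filtering.

I can't tell from labels whether my release shares this fault. For a few subjects per pipeline, I'll calculate max |filtered − unfiltered|. Zero means the option did nothing. Then I'll plot spectra using each site's repetition time, looking for a sharp drop above 0.1 Hz. Mostly slow signal proves nothing, since unfiltered data look like that too.

If only the filtered variant drops, I'll trust its label. Otherwise I'll confirm the fault across subjects. If both variants drop, I'll compare filtered series throughout, and if neither does, unfiltered throughout.

In ABIDE I, matching removes the confound yet leaves NIAK's connectivity much weaker. So I'll measure my gap before and after matching, and attribute only the remainder to other pipeline differences.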